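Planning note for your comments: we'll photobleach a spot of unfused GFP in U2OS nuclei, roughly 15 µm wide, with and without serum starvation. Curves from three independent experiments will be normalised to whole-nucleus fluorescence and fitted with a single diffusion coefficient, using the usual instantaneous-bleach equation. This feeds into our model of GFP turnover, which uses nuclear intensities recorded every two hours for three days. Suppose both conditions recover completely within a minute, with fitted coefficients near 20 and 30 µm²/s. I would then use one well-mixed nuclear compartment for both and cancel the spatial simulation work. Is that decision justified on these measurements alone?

The decision depends on whether GFP mixes much faster than its concentration changes, so I'll start with the timescales. For a radius of 7.5 µm and a coefficient of 20 µm²/s, radius squared over the coefficient is about three seconds. Your sampling interval is 7,200 seconds, and ordinary GFP turns over across many hours.

The bleach pulse takes time, during which molecules move and broaden the spot. An instantaneous-bleach fit can therefore be substantially biased, usually towards a low coefficient, and the finite nucleus adds further error. I wouldn't read 20 versus 30 as a starvation effect on this basis. But even a tenfold error leaves mixing far faster than sampling, and recovery within a minute is an observation that doesn't depend on the fit.

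The light can also push GFP into a reversible dark state, so some recovery may occur without movement. For ordinary GFP under a typical bleach, that should be a minor component, and it is very unlikely to mimic complete recovery of an immobile protein. Whole-nucleus normalisation compensates for the fluorescence you destroyed, but it wouldn't conceal a substantial immobile pool, because the spot would stay dim relative to its surroundings.

GFP itself can dimerise weakly and is partly excluded from nucleoli. Neither should create a pool that exchanges over hours. It also passes through nuclear pores, so nuclear intensity reflects exchange with the cytoplasm as well as synthesis and degradation. That bears on what your turnover rates mean, but transport across the envelope is slow compared with mixing inside it and should produce no appreciable nuclear gradient.

None of these comes close to erasing a margin of more than a hundredfold. On those results, I'd confidently use one well-mixed nuclear compartment for both conditions and cancel the spatial simulations.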